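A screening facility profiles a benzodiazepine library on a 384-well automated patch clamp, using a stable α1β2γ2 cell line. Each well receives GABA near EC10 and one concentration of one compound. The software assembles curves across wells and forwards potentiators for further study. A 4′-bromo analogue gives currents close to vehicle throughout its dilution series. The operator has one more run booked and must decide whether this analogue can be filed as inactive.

**1. Why is it too early to file the analogue?**

Each well reports a net current. Potentiation at the classical benzodiazepine site could be balancing inhibition elsewhere, a particular concern with 4′ halogens. Diazepam competition alone would not settle this, because inhibition can resemble antagonism.

**2. What belongs on the next plate?**

Lay out the whole series, roughly 1–3000 nM, with and without 3 µM flumazenil, pre-applying both drugs. Include time-matched GABA and GABA-plus-flumazenil wells to correct for rundown, and wells confirming that flumazenil abolishes diazepam potentiation. Calculate B = I(GABA + flumazenil + analogue) / I(GABA + flumazenil). Book enough time for at least four independent experiments, since neighbouring wells are only technical replicates.

**3. Which outcome would change the entry?**

If B declines with concentration and its plateau's confidence interval excludes 1, record no net effect alone, with inhibition revealed by flumazenil. This is consistent with opposing actions, although evidence for that mechanism is sparse. Check whether the analogue alone inhibits receptors without a working benzodiazepine site.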